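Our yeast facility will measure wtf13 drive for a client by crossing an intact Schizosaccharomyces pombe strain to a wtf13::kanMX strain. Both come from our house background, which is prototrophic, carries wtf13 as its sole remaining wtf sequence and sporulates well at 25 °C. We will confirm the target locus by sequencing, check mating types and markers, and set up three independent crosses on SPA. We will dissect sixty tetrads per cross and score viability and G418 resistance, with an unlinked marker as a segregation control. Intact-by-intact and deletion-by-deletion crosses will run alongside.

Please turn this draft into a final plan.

The background suits this test well. A wtf driver exposes all four spores to its poison while protecting those that inherit it, so the heterozygous cross should lose mainly G418-resistant spores. The usual risk is that another wtf gene supplies a matching antidote and hides drive, or kills spores on its own account. With wtf13 as the only remaining family member, neither is a serious concern, and sequencing will confirm that the intended alleles are present.

Dead spores cannot be scored for resistance, but dissection keeps each one in its tetrad, so the missing genotypes can generally be inferred from the survivors. Strong drive should give many tetrads with two viable, sensitive spores. Incomplete killing would leave some resistant survivors, which is a measure of drive strength. An occasional spore might survive by carrying both copies of the chromosome, but this should be too rare in an otherwise matched background to alter the conclusion.

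A harmful effect of the deletion or cassette could mimic drive, but it would also lower viability in the deletion-by-deletion cross. The intact-by-intact cross shows whether the antidote protects adequately and gives a baseline for dissection losses. Self-mating could dilute the heterozygous tetrads, although the mating-type checks address that and the unlinked marker would reveal it. Prototrophy removes the worry of nutritional markers skewing germination, and sporulation at 25 °C is already established. Finally, 180 tetrads provide 720 spores, which should be ample for anything but very weak drive.

I would adopt the draft unchanged as the final plan. Verify the strains, set up the three independent crosses on SPA at 25 °C alongside both homozygous controls, and dissect sixty tetrads per cross. The client should receive viability, G418 segregation and control-marker segregation for each cross, with drive indicated by a deficit of resistant spores accompanied by spore death specific to the heterozygote.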